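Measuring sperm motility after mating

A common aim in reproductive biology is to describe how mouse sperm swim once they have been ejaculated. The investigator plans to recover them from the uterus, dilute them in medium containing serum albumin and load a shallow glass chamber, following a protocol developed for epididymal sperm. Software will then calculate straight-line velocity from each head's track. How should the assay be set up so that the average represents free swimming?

A hasty average would make these sperm seem much slower than they are. About three quarters of fresh ejaculated cells adhere to glass by the head, continuously or on and off, even with albumin present, possibly because accessory gland secretions alter their surface charge. Epididymal sperm seldom adhere, so the borrowed protocol gives no warning. Look for a stationary head with an active tail. If half the cells stay anchored and are counted, mean straight-line velocity is roughly halved. Filtering them out leaves only the subset that escaped.

Prepare both slides and coverslips with 0.5% (w/v) agarose in purified water, and let them dry overnight. This permits tracking in chambers about 20 µm deep, though some adhesion may remain. Divide one fresh ejaculated sample, in the usual medium, between the usual chamber and a coated one of equal depth. Count head-attached cells among about 200 motile sperm in each, and verify that the coating leaves tail beating undiminished. Then record all groups at one depth on a surface where few fresh cells adhere, giving the attached fraction with every velocity.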